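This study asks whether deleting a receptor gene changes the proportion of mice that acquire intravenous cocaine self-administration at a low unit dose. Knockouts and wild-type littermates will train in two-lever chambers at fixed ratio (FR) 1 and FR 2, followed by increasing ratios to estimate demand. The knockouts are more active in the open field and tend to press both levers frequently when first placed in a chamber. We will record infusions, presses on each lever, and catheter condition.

The knockouts' tendency to press both levers matters, because at FR 1 or FR 2 it could supply ample cocaine without any lever preference. Removing every mouse that fails at FR 2 could make slow discrimination look like absent reinforcement and would confine demand estimates to quick discriminators. The following rules will apply to both genotypes.

**Controls.** Each genotype will have a concurrent saline group with matching cues and schedules, since active mice may exceed a fixed infusion cutoff without drug. The intake threshold will be the upper 95% confidence limit of that group's mean, calculated as mean + t × SD/√n for n controls and n − 1 degrees of freedom.

**Scoring.** Beginning with session three, we will evaluate rolling three-session averages. Infusions must exceed the threshold for those sessions, and active presses must be at least double inactive presses.

**Advancement.** After FR 2, we will test patency and exclude mice with failed catheters. Mice meeting both criteria will proceed, and so will mice meeting only the intake criterion. The latter will count as late acquirers, and contribute demand data, if they average 2:1 across three consecutive escalation sessions. The intake threshold will no longer apply, because consumption declines with price. Mice with low training intake and mice that never discriminate will be non-acquirers.

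**Reporting.** We will give acquisition proportions after FR 1, after FR 2, and with late acquirers added. We will tabulate failed criteria, estimate demand with and without late acquirers, and compare intake among all mice and among acquirers. Saline mice will be scored on both criteria to estimate false positives.

**Interpretation.** A shrinking genotype gap would suggest delayed discrimination but would not establish equivalence. Support for this approach is limited and comes from rats taking nicotine, so the staged reporting will show whether it matters here. Higher ratios also coincide with more practice, exposure, and age. Conclusions about learning speed will rest on the early classification.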